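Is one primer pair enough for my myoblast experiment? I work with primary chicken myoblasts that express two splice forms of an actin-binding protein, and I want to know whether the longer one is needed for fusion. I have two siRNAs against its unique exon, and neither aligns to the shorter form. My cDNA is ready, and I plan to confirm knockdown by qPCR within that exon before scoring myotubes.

You also need assays for the short form and a shared region. Despite a clean alignment, an siRNA often moves the unmatched isoform reproducibly. One may raise it and another lower it, generally by less than the target changes.

Expand to four siRNAs, tested individually. Include a non-targeting control, a second control transfection to gauge noise, and a pool against both forms. Run all three assays on everything, in three independent transfections.

Use 2^(−ΔΔCt) to get the long form's level T and the short form's level S, and report both with T/S. The shared assay should approximate fT + (1 − f)S, where f is the long form's baseline share.

Keep siRNAs that bring T clearly below both 1 and S, even if S moves. Equal drops mean whole-gene knockdown. A fusion defect is most convincing if it persists whichever way S goes and differs from the effect of silencing the short form.

The evidence comes mainly from a few genes in mammary cells, so let your pilot establish what happens in chicken.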